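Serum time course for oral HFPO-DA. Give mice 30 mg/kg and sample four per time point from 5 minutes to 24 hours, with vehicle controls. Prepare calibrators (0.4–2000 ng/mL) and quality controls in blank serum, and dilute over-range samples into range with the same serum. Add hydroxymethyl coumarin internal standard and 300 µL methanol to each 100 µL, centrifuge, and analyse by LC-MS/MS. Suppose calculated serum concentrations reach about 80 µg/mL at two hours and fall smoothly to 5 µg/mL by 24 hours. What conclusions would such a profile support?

The reported concentrations depend on what happens to HFPO-DA between the animal and the detector. After absorption it circulates as a stable anion, partly bound to albumin, and undergoes essentially no metabolism. Clotting leaves behind whatever is associated with cells, which doesn't invalidate a serum measurement. Methanol releases the bound compound, and any portion trapped in the pellet should be lost similarly from the serum calibrators. Fragmentation in the ion source likewise affects standards and samples alike.

Dilution is the step the samples don't share with the calibrators. The peak needs at least a 40-fold dilution and the 24-hour sample at least 2.5-fold, so a non-proportional response could distort the curve. However, diluting with the same blank serum preserves protein binding, recovery and ion suppression, and brings the signal below saturation. The compound is soluble far above these concentrations, and serum protein limits adsorption to tubes. Pipetting might contribute roughly 5–10%, against a 16-fold decline. Even a 20% error in the peak would shift the half-life by less than 10%. A high quality control diluted alongside the samples would confirm this routinely.

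The profile therefore supports rapid oral absorption, with an observed peak of about 80 µg/mL total HFPO-DA at two hours, followed by substantial clearance from serum within a day. Falling from 80 to 5 µg/mL represents four halvings in 22 hours, giving an apparent half-life of about 5.5 hours if the decline is log-linear. The area under the curve would be roughly 700 µg·h/mL, and the apparent oral clearance roughly 40 mL/h/kg.

These figures can be taken as real serum kinetics at this dose. They don't establish absolute bioavailability, which needs an intravenous comparison, or exclude a slower phase after 24 hours. Tissue and excreta measurements would be needed to distinguish elimination from retention in organs such as the liver.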